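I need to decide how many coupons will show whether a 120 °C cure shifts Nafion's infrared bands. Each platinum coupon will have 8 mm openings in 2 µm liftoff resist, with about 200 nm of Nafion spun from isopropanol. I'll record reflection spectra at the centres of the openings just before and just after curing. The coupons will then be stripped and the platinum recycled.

These are shallow walls for a coating that goes on as a deep liquid. Such a layer can cover the walls until it sets, probably leaving a connected film that rips when the resist dissolves. If I needed finished Nafion pads, I'd begin with 15–20 µm resist and check the yield before choosing a number.

But both spectra are taken before anything is stripped, and millimetres from any wall. The film may well bridge and later tear, and by then I'll have all my data. The 2 µm resist can stay, with no spares for liftoff losses.

I'll begin with four separately coated coupons, measuring the same spots at the same temperature and humidity each time. Each coupon supplies one mean shift, and their scatter will tell me whether I need more.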